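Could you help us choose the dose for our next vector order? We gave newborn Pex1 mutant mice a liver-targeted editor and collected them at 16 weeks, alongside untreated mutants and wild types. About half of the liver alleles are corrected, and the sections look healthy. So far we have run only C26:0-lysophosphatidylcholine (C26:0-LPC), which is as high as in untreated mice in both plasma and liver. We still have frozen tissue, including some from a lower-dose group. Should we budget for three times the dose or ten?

Hold the order, because your present dose may already be enough. C26:0-LPC can remain at untreated levels for months even in a well-corrected liver, and more vector is unlikely to move it. It is a small pool with its own synthesis, remodeling and clearance, possibly fed by uncorrected tissues, so it need not follow total C26:0. The exact cause is unknown.

Use the frozen livers from both doses and both control groups to measure total C26:0 after hydrolysis, phytanic and pristanic acids, and C27 bile acid intermediates. These should approach normal with adequate correction. Check the peroxisomal membrane protein ABCD3 too.

Wherever the controls separate, calculate (untreated − treated) / (untreated − wild type), with a confidence interval. Order the lowest dose that brings these markers near one and restores ABCD3 and histology. Consider escalating only if they fall short.

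Keep reporting C26:0-LPC, but leave it out of the dose decision. The evidence covers one mouse model for about four months, so add a later harvest to see whether the elevation lasts.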